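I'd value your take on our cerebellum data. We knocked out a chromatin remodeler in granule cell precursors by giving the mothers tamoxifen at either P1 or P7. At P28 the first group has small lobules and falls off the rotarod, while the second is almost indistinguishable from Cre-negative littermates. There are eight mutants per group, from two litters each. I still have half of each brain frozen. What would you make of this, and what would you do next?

My first suspicion is weaker deletion at P7. With tamoxifen through milk, deletion can fall far faster with age than pup growth predicts, though that may not hold in cerebellum. An early requirement is also plausible, as later deletion spares cells already produced and protein may linger.

- Measure deletion in both groups' frozen cerebella, where granule cells supply most of the DNA. Use calibrated qPCR or ddPCR across your gene's recombined junction, since counting floxed copies misses low deletion and can score excised DNA circles as undeleted. Save sections first to stain for the remodeler.
- If P7 deletion is low, dose pups directly, starting around 50 mg/kg on P7 and P8, and remeasure.
- If it is high, timing is likelier, so compare protein loss, EdU and cleaved caspase-3 three days after each induction.

Deleted cells may have been lost by P28, so the P1 figure could read low. Add two litters per group too, because dosing was per mother.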